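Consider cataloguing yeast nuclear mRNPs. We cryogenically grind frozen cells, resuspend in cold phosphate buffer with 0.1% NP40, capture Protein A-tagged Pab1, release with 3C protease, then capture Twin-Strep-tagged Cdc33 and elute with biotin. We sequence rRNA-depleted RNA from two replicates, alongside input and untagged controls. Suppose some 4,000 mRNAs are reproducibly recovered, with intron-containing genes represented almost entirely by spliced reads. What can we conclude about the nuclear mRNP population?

Let's follow what each step selects. Grinding breaks open every compartment, and cold buffer with NP40 releases particles into one pool, so any nuclear specificity must come from our baits. Pab1 binds poly(A) tails, and Cdc33 is eIF4E, the cap-binding translation factor. Both can enter the nucleus, but both are mainly cytoplasmic and sit together on translating mRNAs. Protease release and biotin elution improve purity without selecting for location.

Could cytoplasmic material be a minor contaminant? Yeast mRNAs spend roughly a minute or so in the nucleus and often ten or more in the cytoplasm, and our baits favour the latter pool further, so it should dominate. Untagged controls won't flag it, because it is specifically bound. Mitochondrial RNA matters little, since it lacks the cap and tail we select. Spliced reads are exactly what cytoplasmic messages would give.

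We can therefore conclude essentially nothing specific about nuclear mRNPs. We have catalogued about 4,000 mRNAs associated with Pab1 and eIF4E, mostly mature cytoplasmic ones, and cannot infer that nuclear particles are predominantly spliced. We should repeat with nuclear baits, such as Cbp80 paired with Hpr1 or Sub2, and check for Yra1 enrichment and depletion of eIF4E and ribosomes.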